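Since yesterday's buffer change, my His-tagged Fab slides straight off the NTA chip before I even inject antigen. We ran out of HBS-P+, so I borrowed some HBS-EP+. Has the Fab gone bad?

Your Fab is almost certainly fine. The E in HBS-EP+ stands for EDTA, and at 3 mM it strips the nickel from the NTA surface, leaving the His tag nothing to hold. The chip should be fine too, since EDTA is its normal regeneration reagent.

You can make your own HBS-P+ from 10 mM HEPES, 150 mM NaCl and 0.05% Tween 20 at pH 7.4. Filter it and prime the system two or three times. Condition the chip with 350 mM EDTA for a minute, wash thoroughly with the new buffer, then load 0.5 mM nickel chloride for a minute. You should see a small rise, typically a few tens of RU.

Remake any Fab, antigen or nickel dilutions prepared in the borrowed buffer, or they will bring the problem straight back. Then capture the Fab at your usual level and watch it for five minutes. It should hold as it did before.

If it still slides, prime again, reload with fresh nickel and try a His-tagged protein you trust. If that slips too, the trouble is still in the buffer or surface. Only if it holds while the Fab doesn't would I thaw a fresh Fab aliquot.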